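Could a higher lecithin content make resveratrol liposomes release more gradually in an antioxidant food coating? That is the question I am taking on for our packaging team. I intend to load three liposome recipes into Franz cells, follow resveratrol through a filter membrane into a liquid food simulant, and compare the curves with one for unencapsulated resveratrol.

It is tempting to treat the whole distance between the free and encapsulated curves as the work of the liposomes. Yet a filter can add to that distance. Lipid-rich quercetin vesicles release roughly three times faster across PTFE than nylon, although quercetin solution shows almost no rate difference. The reversal in ranking is known for that system, and I will have to find out about resveratrol.

So I will test two filter materials, equal in pore size and wetted right through. Both get replicate cells of the solution and all three recipes, with my closest attention on the high-lecithin one. Good agreement at low lecithin does not settle the rest.

Besides rates and lags, I want retained resveratrol. I will shred the used filters, give each 15 minutes of sonication in 1 mL of ethanol and assay the liquid, skipping nylon syringe filters.

Matching results and low retention let me keep my usual filter. If differences exceed scatter, I will adopt the low-retention, shorter-lag filter, provided lipid stays out of the simulant. Failing both, I will repeat with a new material.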